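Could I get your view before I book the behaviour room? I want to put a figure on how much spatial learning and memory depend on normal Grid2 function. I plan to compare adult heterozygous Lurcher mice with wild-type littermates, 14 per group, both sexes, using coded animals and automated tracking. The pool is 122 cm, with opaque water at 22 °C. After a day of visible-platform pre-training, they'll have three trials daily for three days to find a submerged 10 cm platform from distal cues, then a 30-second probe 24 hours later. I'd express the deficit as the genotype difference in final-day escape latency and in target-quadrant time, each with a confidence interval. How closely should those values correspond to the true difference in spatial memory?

An adult Lurcher mouse enters the pool having lost virtually all its Purkinje cells, along with many granule cells and inferior olivary neurons. It can swim, often better than it walks, but has difficulty steering towards a goal and climbing onto it. Even knowing the location, it may overshoot a 10 cm platform and circle back. An extra 10 to 20 seconds, as a rough illustration, would rival a substantial memory deficit. Pre-training teaches the task but cannot restore coordination, and dividing out swim speed does not correct steering.

The mouse also experiences handling, immersion at 22 °C and a wet wait between trials. Lurchers are unusually reactive to stress, and a smaller animal that swims longer cools more. By the third trial it may be searching frantically or floating, so poor performance can itself impair learning. Drying and warming should make cooling secondary, but will not remove the guidance problem.

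The next day's probe spares the mouse the climb, yet it has learned from only nine hidden-platform trials, probably with fewer successful approaches than its littermates. Slow or inaccurate travel then consumes much of the 30 seconds. Quadrant time is therefore less contaminated than latency, but still mixes memory with execution and unequal training.

The values should not be expected to correspond closely to the true memory difference. Both will probably overstate it, especially latency, and confidence intervals will not cover that bias. Before booking the full study, a pilot should compare visible-platform path length and heading error after performance has plateaued. A persistent deficit would favour a dry spatial task scored by correct choices, with a matched cued control. Even then, Lurcher is a gain-of-function mutation that kills neurons, so the result would describe cerebellar degeneration, and isolating normal Grid2 function would require a loss-of-function model, ideally inducible.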